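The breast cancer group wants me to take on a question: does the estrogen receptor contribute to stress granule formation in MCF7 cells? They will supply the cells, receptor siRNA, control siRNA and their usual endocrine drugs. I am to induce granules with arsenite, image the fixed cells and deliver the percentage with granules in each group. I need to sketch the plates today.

A strong arsenite pulse with one endpoint would be easiest, but it could hide what I'm after. Estrogen receptor knockdown delays assembly in MCF7 cells stressed under estrogen pathway inhibition, and a delay only shows before the slower cells catch up. In LNCaP prostate cells, the similar androgen receptor knockdown delay fades by 75 minutes and vanishes above about 100 µM arsenite.

So I'll inhibit the estrogen pathway in both groups, add mild arsenite and follow assembly over time. I'll borrow 24 hours of pretreatment, 20 µM arsenite and fixation at 30, 60 and 75 minutes. Those are prostate settings, so I must check them here.

With vehicle and single-treatment wells, I'll check that only the combination induces granules in control cells. If arsenite alone does, I'll try less. If nothing does, I'll titrate it with and without inhibitor. High-dose wells will show whether both groups can form granules, scored by G3BP1 with YB-1.

Before crediting the receptor, I'll need an independent siRNA and unchanged levels of major granule proteins. I'll report a closing gap as delayed assembly.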